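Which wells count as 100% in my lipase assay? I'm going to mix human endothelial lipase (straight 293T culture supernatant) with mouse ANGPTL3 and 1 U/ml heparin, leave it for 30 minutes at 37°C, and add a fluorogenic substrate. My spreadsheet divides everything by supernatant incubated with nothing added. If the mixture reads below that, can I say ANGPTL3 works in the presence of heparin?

You could be reporting inhibition by a protein that is doing nothing. Heparin at 1 U/ml blocks ANGPTL3 in this system, yet it can lower your reading anyway by making the lipase decay faster during incubation.

Your 100% wells should contain supernatant plus the same heparin, warmed for the same 30 minutes. Divide the mixture's activity by theirs and subtract the result from one. Make no claim until you have those wells, and check that your ANGPTL3 works using a separate pair at just 0.008 U/ml heparin.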